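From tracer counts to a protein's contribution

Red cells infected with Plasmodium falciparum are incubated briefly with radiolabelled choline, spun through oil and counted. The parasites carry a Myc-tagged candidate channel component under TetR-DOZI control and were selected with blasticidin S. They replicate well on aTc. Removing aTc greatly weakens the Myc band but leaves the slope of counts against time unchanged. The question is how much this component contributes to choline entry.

Measure the unmodified parent beside the engineered clone, each with and without aTc. The need for this follows from what determines the counts.

Early in uptake, counts above the uninfected-cell background are proportional to N × P × t, where N is the number of infected cells, P is uptake rate per cell and t is time. The calibrated initial slope divided by N therefore gives P. Match stages and allow about four weeks without blasticidin S, since both maturity and selection can affect permeability.

Call the parent's rate R. On aTc, the clone retains some fraction B of it, because translation may be incompletely restored, the tag may interfere, or selection may have altered transport. Its rate is RB. Withdrawal leaves a fraction W of that, giving RBW. Hence:

P(clone, +aTc)/P(parent, +aTc) = RB/R = B

P(clone, −aTc)/P(clone, +aTc) = RBW/RB = W

The usual comparison contains no B. Equal slopes are thus compatible with severe impairment in both arms, and replication cannot reveal B because rich medium can sustain cells with weak transport. Calculate B first, then W, then B × W, which is the fraction of normal uptake remaining if aTc does not affect the parent. Give confidence intervals for each.

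Abundance needs the same reference. The parent lacks Myc, so blot with an antibody against the native protein.

When B is near one, W can be read in the usual way. When both are near one, the protein may be sufficient in small amounts, redundant or uninvolved. When only B is low, the clone is impaired and further depletion has no detectable effect.

Because B combines several causes, separate them with independent clones, a tag-only control and aTc titration. Toxicity may cap the dose, so failed rescue settles nothing. How often B is low across genes is unknown, so measure it for each line.

Finally, depletion leaves some protein behind. Resolve equal slopes with a knockout, inducible if necessary, and check for increased paralogue expression. Where an allele-specific inhibitor is available, sensitivity that persists after withdrawal indicates that the remaining protein still contributes.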